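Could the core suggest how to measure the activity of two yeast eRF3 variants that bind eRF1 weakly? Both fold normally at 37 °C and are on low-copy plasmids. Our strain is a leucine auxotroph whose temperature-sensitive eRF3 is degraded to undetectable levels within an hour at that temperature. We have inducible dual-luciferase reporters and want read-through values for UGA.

Heat damage to the variants is the usual worry, but yours fold normally when warm. A subtler issue is that a nonworking protein can go on binding things, as a truncated fly receptor still mops up ligand that escapes when the receptor is depleted. Leftover eRF3 could thus keep eRF1 from weak binders and understate their activity, while self-assembling leftovers can disguise defects. Experience differs between labs, so a persistent resident calls for a check by depletion.

Yours, however, is destroyed, leaving nothing to compete or co-assemble. Use ordinary complementation in this strain, with wild-type and empty-vector controls. Shift to 37 °C, wait beyond the hour, and induce the reporters. Percent read-through is 100 times the firefly/Renilla ratio for UGA, divided by that for a sense codon.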